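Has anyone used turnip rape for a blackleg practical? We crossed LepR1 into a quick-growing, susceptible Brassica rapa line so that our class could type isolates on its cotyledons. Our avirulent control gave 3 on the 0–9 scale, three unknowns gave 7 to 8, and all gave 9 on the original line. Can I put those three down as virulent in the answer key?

Each lesion is the joint product of the isolate, the resistance gene and the rest of the plant's genome. In canola, some backgrounds weaken resistance enough for avirulent isolates to reach your scores. Only some isolates are affected, so your control can pass regardless. Whether your turnip rape does this is unknown.

Mark the three undetermined and inoculate Topas-LepR1 and plain Topas, adding several avirulent references and a virulent one. Provided the references behave and Topas exceeds about 8 at two weeks, similar disease on both means virulent, while clear restriction on Topas-LepR1 means avirulent.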